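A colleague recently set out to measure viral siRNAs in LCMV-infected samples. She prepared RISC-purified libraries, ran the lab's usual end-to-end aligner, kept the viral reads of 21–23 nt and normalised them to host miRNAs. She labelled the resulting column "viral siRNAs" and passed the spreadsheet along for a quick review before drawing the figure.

That label is premature. Even RISC preparations retain LCMV 5′-end RNAs that arise mostly without Dicer, and their 20-nt peak has a shoulder inside her size range. Their signature is a non-templated leading G, which her aligner obscures. She should remap with soft clipping, restore clipped bases to each length, and move terminal reads bearing that G into a second column. The remaining terminal reads must stay, because the ends are also rich in likely siRNAs. Showing normalised totals with and without the second column will reveal its influence, which cannot be assumed beforehand.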